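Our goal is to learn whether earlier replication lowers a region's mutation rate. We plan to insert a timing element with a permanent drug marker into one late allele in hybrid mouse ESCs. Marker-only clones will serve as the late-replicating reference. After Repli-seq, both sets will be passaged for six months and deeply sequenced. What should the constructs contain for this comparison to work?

Any timing-driven difference in mutations depends on the contrast T(element plus marker) − T(marker), where T = log2(early/late). If the marker advances the reference, that contrast can shrink. Mouse PGK and CAG can both do this, so use sequence-verified human PGK, which seldom does. Keep its transcript short, terminated and directed away from long genes, or that advantage can disappear. No promoter is proven neutral everywhere. Before passaging, confirm that the reference's edited-minus-homolog timing difference matches the parental difference within replicate variation.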